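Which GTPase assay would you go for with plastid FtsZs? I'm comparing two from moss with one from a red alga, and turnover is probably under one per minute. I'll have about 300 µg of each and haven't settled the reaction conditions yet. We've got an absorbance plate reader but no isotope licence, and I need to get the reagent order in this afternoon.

I'd use malachite green. It detects a few micromolar phosphate, needs little protein and tolerates changes in pH and salt because there are no coupling enzymes. Order a kit with a phosphate standard, high purity GTP and clear 96-well plates, plus glycine if you have none.

Start with 5 µM FtsZ in 100 mM KCl, 5 mM magnesium chloride, 5% glycerol and 0.5 mM GTP at 25 °C. Use 50 mM HEPES pH 7.5 for the algal protein, but try 37.5 mM glycine-KOH pH 10 for the moss pair, since Physcomitrella FtsZ1-2 and FtsZ2-1 aggregate at neutral pH or in high salt and are inhibited by sodium. Check solubility by spinning a little of each, and compare rates in a shared buffer if possible.

From a 60 µl reaction, quench five 10 µl samples over 30 minutes, each into 70 µl of 10 mM EDTA. Develop them together and read near 620 nm. At 0.3 per minute, your last sample will contain about 6 µM phosphate after dilution. Each reaction takes roughly 13 µg, giving you about 20 per protein.

Keep phosphate out of the protein buffers, make standards in the same quenched buffer and include GTP blanks without protein, since the acidic reagent hydrolyses GTP. Compare slopes of rate against protein concentration, because the three may have different critical concentrations.

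The NADH-coupled assay is better if GDP accumulation bends your time courses, as it regenerates GTP, but it needs potassium and rechecking as conditions change, especially at pH 10. MESG gives continuous phosphate readings with less sensitivity, up to about pH 8.5. Neither needs to go on today's order.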